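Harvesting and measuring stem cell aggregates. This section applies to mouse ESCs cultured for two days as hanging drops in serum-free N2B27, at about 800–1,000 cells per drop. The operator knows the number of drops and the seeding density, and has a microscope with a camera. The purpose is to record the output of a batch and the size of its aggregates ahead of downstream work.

Customary practice equates aggregates with drops. Under these conditions that undercounts, possibly severalfold, because a drop usually holds multiple aggregates of varying size. Experience with serum/LIF drops or N2B27 in round-bottomed wells does not transfer.

1. Image about ten drops just before collection and find their mean aggregate count, k. Pooling erases this information, and the available evidence is too sparse to supply a standard value.
2. Forecast the harvest as drops × k × fraction recovered, so that downstream work is scaled properly.
3. Divide cells per drop by k for an upper limit on mean founding cell number. Some cells may never join an aggregate.
4. Base magnification, number of fields and the debris threshold on those images. Excluding small aggregates makes a batch look larger in diameter and more even than it is.
5. Record per-drop counts and all sizes, since an average hides the spread.
6. Investigate any harvest far below forecast, because aggregates may have fused, been lost or been filtered out.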